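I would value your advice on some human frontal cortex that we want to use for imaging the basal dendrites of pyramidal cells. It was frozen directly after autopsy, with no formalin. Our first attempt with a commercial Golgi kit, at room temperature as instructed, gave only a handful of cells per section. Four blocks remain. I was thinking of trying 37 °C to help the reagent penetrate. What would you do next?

Brain that was frozen unfixed digests itself rapidly once it warms, so your sparse staining may reflect decay that extra heat would accelerate. Go colder instead. Precool the impregnation solution, add 3 mm slices while they are barely thawed, and hold them in a dark ice-water bath for 30 days. Swap in cold solution on days 1, 8, 15, 22 and 28. Expect more cells and spines, with somewhat shorter visible dendrites. The size of the gain is unmeasured in frontal cortex, so include a matched room-temperature slice for comparison.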